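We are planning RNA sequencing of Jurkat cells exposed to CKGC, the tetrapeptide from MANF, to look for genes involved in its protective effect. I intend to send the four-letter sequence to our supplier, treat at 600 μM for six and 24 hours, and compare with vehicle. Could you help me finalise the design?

Your order says nothing about the termini, so expect uncapped peptide. That form has been reported to cause serious cell injury, which could fill your gene list with damage responses. Your dose comes from Fas protection by capped, DTT-pretreated CKGC.

If you do end up with uncapped stock, test it alone first by ATP and dead-cell staining, and sequence only if viability at 600 μM holds near 90% of vehicle or above. For this project, request N-acetylation and C-amidation, confirm both on delivery, and compare pretreated peptide with DTT-matched vehicle.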